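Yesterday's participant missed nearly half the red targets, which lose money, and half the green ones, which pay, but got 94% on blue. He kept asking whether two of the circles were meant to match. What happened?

He most likely has a red-green color vision deficiency, as about 1 in 12 men do, often unknowingly. If red and green looked alike, he would see two matching circles and have to guess, while blue stayed easy.

Ishihara plates will check this in a few minutes, if he's willing and your ethics approval allows. Also run his condition on the same monitor. If the circles match for you too, check the color settings and any display filter.

Exclude his data either way, record why, and consider making up his lost bonus. If he fails the plates, suggest an optometrist without diagnosing him.

From now on, screen everyone with plates and a quick naming test of your actual colors, since self-report misses people.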